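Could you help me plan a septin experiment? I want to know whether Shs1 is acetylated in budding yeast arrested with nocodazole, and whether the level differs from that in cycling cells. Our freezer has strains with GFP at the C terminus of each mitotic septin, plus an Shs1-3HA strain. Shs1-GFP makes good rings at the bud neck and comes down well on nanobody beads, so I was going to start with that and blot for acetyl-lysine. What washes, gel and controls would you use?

Use your Cdc11-GFP strain, and measure acetylation on the untagged Shs1 that comes down with it. This choice matters more than any buffer. C-terminal GFP greatly reduces detectable Shs1 acetylation, so your planned preparation could look nearly blank in both conditions. Good rings show assembly, but do not show that modification is intact. Triple-HA also appears to remove most of the signal, although poor recovery may contribute to that.

1. Grow cycling and arrested cultures of the Cdc11-GFP strain with its SHS1 gene unaltered. Include a strain without GFP to reveal background binding.
2. Lyse under native conditions and capture the complexes on your nanobody beads.
3. Wash in buffer containing 300 mM sodium acetate and 0.5% NP-40, which septin complexes tolerate.
4. Elute, reserving one portion for silver staining and the rest for blots.
5. Run 7.5% gels to separate Shs1 from the similarly sized Cdc3. Check the separation on the stain instead of trusting predicted masses.
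6. Establish which band is Shs1, either by mass spectrometry or by its loss from a Cdc11-GFP preparation when SHS1 is deleted.
7. Probe with two independent anti-acetyl-lysine antibodies if you can, as their site preferences differ.
8. Calculate the acetyl-lysine signal at the Shs1 band divided by the amount of Shs1 recovered, and compare that value between arrested and cycling cells across independent cultures.

If the Cdc11-GFP band is blank, do not conclude that Cdc11 is unacetylated, because it is now the subunit carrying a tag. Should you want a tagged Shs1 for later work, including mutants on plasmids, first compare its normalized signal with that of untagged Shs1 on the same blot.

That comparison is also your own check on this advice, since the effect has not been precisely quantified and its mechanism is unknown. Moving the tag to the N terminus is untested, and an influence of the tag on Cdc11 cannot be ruled out.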